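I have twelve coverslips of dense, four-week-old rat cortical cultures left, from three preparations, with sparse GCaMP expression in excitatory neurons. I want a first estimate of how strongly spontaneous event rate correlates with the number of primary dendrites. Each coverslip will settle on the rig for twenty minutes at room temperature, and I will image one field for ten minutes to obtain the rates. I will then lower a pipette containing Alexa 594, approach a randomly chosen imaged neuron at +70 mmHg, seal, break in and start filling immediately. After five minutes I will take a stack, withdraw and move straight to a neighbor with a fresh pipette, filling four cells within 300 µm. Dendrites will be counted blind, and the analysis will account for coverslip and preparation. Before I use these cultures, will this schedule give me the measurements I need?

A pipette approaching at +70 mmHg sprays internal solution over nearby cells. If that solution contains the usual 140 mM or so of potassium, even a tenfold dilution leaves several times the bath concentration, enough to depolarize the neighbors I intend to fill next. But every rate will already have been recorded before the first pipette enters. The later cells only have to keep their primary dendrites, and brief depolarization is very unlikely to remove whole trunks within the hour.

Is five minutes enough for filling? A small dye diffusing through cytoplasm at roughly 100 µm² per second covers the first 30 to 50 µm in tens of seconds, and loading through a reasonable access resistance takes a few minutes. Distal tips may remain dim, but I am counting processes where they leave the soma. Spilled Alexa disperses into a vastly larger bath while the cell fills. Dendrites from earlier fills may cross the next cell, but a stack lets me distinguish most crossings from true origins, and I will have the earlier stacks for comparison.

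The rates will describe cultures at room temperature, with the same settling time for each. A cell firing one event per minute gives only ten events, so its count is uncertain by about 30%, which would somewhat weaken a correlation. Dense, mature cultures also tend to burst together. To the extent that neighbors share their events, my information will come from differences among twelve fields more than among 48 cells. The movies themselves will show how much rates vary within a field, and accounting for coverslip and preparation keeps me from treating shared activity as independent evidence.

Even 48 independent cells would leave a 95% interval of about 0.3 on either side of a weak correlation, and failed fills and clustering will widen that. I could therefore miss a modest relationship, which is acceptable for a first estimate. I am fairly confident that the schedule will deliver both measurements, and I will use it as planned.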